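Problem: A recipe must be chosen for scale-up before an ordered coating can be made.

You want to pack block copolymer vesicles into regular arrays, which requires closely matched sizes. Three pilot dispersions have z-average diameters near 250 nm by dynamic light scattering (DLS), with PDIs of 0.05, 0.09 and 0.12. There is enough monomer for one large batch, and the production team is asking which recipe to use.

Diagnosis: The choice depends on the true size spread, which is still unknown. PDI derives from faint curvature in an intensity-weighted decay. It exaggerates the importance of aggregates, underweights small particles and does not identify shape. The 0.12 recipe could be the most uniform, and the 0.05 recipe could be broad. Repeating DLS only tests precision, and no fixed factor turns √PDI into a dependable width.

Remedy:

1. Image every pilot by transmission electron microscopy (TEM), looking for mixed shapes and widely varying sizes. Small spheres can escape even a good X-ray fit.
2. Collect small-angle X-ray scattering (SAXS) at about 1% w/w. Reach below the first minimum at q ≈ π/R, where R is the mid-membrane radius. Several fringes suggest uniformity. Do not count the minimum near 2π/T, which comes from the membrane thickness T.
3. Fit a vesicle model, giving R and T separate Gaussian distributions. Fix the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Model instrumental smearing or drop affected points near the beamstop, since smearing mimics breadth. Aggregated or multilamellar vesicles require another model.
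4. Rank by σR/R, the radius standard deviation over its mean. Around 15% is relatively narrow, while around 30% is broad. These benchmarks have limited support across polymers, so test a small coating too.
5. Compare 2(R + T/2 + 2Rg) with the z-average. Expect close agreement for narrow batches and higher DLS values for large, broad ones. A match supports only the size.

Scale up the vesicle-only recipe with the smallest fitted spread. If SAXS is unavailable, measure several hundred vesicles per recipe, ideally by cryo-TEM to avoid drying distortion. If you have only DLS, give production the z-averages and PDIs and explain that the best recipe remains undetermined.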